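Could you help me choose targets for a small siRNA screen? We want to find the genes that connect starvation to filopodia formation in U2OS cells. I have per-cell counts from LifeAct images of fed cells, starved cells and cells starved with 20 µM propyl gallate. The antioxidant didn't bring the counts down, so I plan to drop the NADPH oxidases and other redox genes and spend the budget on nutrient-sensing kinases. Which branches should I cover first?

The usual shortcut is to discard redox genes when an antioxidant fails, but that assumes the compound removes the signal. Yours probably makes more of it. Propyl gallate can mimic superoxide dismutase, yielding extracellular H₂O₂, and at your dose it boosts filopodia in starved U2OS cells. You could be discarding your best candidates.

Before ordering, run three comparisons, each lasting two hours:

1. Most importantly, starve with or without catalase at 60 µg/mL.
2. Treat fed cells with or without 0.2 mM H₂O₂.
3. Test propyl gallate against matched ethanol under fed, starved and starved-plus-catalase conditions.

For each independent repeat, divide the drop in mean count caused by catalase by the rise caused by starvation. That gives the fraction inhibited.

If catalase removes much of the response and peroxide imitates it, keep the redox branch, especially if catalase also erases the propyl gallate boost. Prioritize membrane NADPH oxidases, whose role is still only inferred and which your knockdowns would test. If catalase does nothing, lead with the kinases but retain some intracellular redox candidates.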